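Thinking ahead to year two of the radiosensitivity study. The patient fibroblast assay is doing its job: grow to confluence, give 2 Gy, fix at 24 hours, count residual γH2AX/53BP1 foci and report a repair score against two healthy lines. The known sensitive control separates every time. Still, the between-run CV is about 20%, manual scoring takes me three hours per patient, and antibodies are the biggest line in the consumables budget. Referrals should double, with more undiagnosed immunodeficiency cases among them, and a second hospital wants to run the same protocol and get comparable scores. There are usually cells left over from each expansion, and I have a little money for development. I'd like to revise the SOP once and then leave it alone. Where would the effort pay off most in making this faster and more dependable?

Automated scoring will save the most time, but first add an early time point. With only a 24 hour reading, cells that cannot form foci can look fully repaired. That matters for immunodeficiency referrals: RNF168 deficiency (RIDDLE syndrome) prevents 53BP1 recruitment, so a 53BP1 or colocalisation score could be falsely reassuring.

I would revise the SOP in this order:

1. Use the spare cells for an unirradiated well and one fixed 30 minutes after 2 Gy. Keep both antibodies, score them separately and subtract background. Poor induction should trigger investigation, whatever the residual count.
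2. Automate counting in CellProfiler or Fiji, with at least 100 nuclei per condition in duplicate wells. Validate against about 20 manually scored samples, including borderline ones, and keep a quick visual check of the overlays.
3. Freeze large, low passage batches of your healthy and sensitive controls and run them every time. Standardise the days at confluence, because replicating cells add γH2AX background. Rescoring old images blind will show how much of your 20% CV comes from counting.
4. Move to glass-bottomed 96-well plates at about 50 µl of antibody per well, with separate plates for each dose and time. For small batches, coverslips on 25 µl drops are just as economical. Titrate both antibodies and reserve single lots.
5. Give the second hospital the same controls, antibody lots and analysis pipeline, and cross-check dosimetry. Exchange images first, then fixed cells, then about ten blinded cultures, which separates differences in scoring, staining and cell handling.

Spend the development money on the control bank and on running the old and new protocols together for five or six runs. Use those to set acceptance limits and check your reporting threshold before locking the SOP and software version. Report the score as foci clearance, since both markers share a signalling pathway and, in some genotypes, might fade while breaks remain.

Finally, freeze leftover cells from every patient. Poor induction, a borderline score or a normal result despite strong clinical suspicion should lead to clonogenic survival and genetic testing. For those unexpectedly normal cases, also measure the breaks remaining at 24 hours by neutral comet or pulsed-field gel, alongside your controls. Both need doses well above 2 Gy and can miss a subtle defect.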